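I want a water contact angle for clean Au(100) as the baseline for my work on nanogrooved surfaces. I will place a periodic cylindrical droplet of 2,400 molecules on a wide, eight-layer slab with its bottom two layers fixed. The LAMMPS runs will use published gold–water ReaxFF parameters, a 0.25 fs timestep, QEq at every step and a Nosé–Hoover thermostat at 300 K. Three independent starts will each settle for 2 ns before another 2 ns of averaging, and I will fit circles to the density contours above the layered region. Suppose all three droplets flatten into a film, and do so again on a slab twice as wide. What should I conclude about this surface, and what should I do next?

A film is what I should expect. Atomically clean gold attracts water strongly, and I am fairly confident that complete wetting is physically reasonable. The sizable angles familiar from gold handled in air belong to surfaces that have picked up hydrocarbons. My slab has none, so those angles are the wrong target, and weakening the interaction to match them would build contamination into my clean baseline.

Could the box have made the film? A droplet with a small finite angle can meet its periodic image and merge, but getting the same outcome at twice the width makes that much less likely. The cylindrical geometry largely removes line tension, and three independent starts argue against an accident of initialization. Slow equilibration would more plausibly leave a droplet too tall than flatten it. These checks address the box and the sampling, but expecting a film makes it easy to accept one produced by the wrong force. I should ask whether my neutral surface and neutral water actually stay neutral. QEq conserves charge only for the whole cell, and it moves charge between unlike materials regardless of their separation. It could leave an oppositely charged slab and droplet, whose attraction would spread the water in every repeat. Resemblance to real clean gold would not distinguish that from true wetting.

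The films therefore do not yet establish a baseline. I will add up the saved atomic charges for each phase and see where any excess sits. Its size cannot be predicted from the setup alone, but appreciable net charge on water far from the gold would be unphysical.

If I find substantial transfer, I will switch to ACKS2, which suppresses it over long distances, with a matching gold–water parameter set, since changing the solver alone is insufficient. I will remeasure the flat surface before building any grooves.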